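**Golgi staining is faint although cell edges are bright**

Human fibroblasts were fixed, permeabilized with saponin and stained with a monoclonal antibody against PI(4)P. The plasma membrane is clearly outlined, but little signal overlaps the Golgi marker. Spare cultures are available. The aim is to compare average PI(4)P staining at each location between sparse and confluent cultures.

**Remedy.** Stain a separate set of coverslips using the antibody's established digitonin protocol for the Golgi, and keep the saponin set for the plasma membrane.

**Reason.** Dividing samples is needless when the detector is purified SNAP-P4C, which labels surface, Golgi and endosomal pools together in ice-cold 0.5% saponin after warm paraformaldehyde/glutaraldehyde fixation. These fibroblasts were stained with an antibody, so the customary compartment-specific protocols apply. A weak Golgi after saponin is expected and does not establish that the lipid is missing.

**Procedure.** Prepare sparse and confluent cultures for both protocols, and process the two densities side by side. Hold imaging settings constant within each protocol. Draw masks from compartment markers, subtract background, and compare Golgi means among digitonin samples and plasma membrane means among saponin samples. Present two population comparisons, since different cells supply each measurement.

**Confirmation.** Before fixation, expose separate controls to 100 nM inhibitor for 30 minutes. PI4KIIIβ-IN-10 should weaken the Golgi stain, whereas GSK-A1 should mainly weaken the outline.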